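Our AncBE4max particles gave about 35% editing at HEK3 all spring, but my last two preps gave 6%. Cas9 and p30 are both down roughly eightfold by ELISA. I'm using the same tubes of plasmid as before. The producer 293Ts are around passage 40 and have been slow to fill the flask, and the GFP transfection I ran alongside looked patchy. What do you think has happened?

My best bet is that your producer cells have deteriorated and are transfecting poorly. Cas9 and p30 fell together, which suggests fewer particles with normal loading, and the slow growth and patchy GFP both point to the cells. An eightfold lower dose is enough to explain your editing.

Thaw an early-passage vial, give it two or three passages to recover, and transfect at 70 to 80% confluence. Split before they become confluent and retire them around passage 20. Test the current culture for mycoplasma now, since it produces the same picture and could spread to the fresh cells. If it is positive, discard the culture and its opened media, clean the incubator and hood, and test your other lines.

The next suspect is the transfection reagent or medium, particularly old PEI or a new serum lot. Use a fresh reagent aliquot and the spring serum if any remains. The plasmids are least likely, since they would not explain slow growth before transfection.

To separate these, transfect GFP into old and fresh cells in a six-well plate, each with old and fresh reagent. You want an even field with at least 70 to 80% positive cells by 24 to 48 hours. If all four are poor, change the serum and medium. If GFP recovers but a small VLP prep still has low p30, check the plasmids' concentrations, run them on a gel, and reprep any that look degraded.

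Scale up once p30 is near your spring values, then run a short dose series at HEK3, alongside a spring aliquot if you have one. Provided they came from mycoplasma-free cells, the two weak preps may still be useful at a higher dose. Freeze ten or so vials of the new producers while they are young, so the next slump only costs you a thaw.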